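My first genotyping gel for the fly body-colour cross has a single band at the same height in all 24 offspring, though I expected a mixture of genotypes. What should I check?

Most likely the assay isn't distinguishing the alleles. The quickest check is to run each parental stock, a known heterozygote and a water control beside a few offspring, with a ladder. Include a prep with no fly in it too.

- If both parental stocks give the same band, check what the mutation actually is. A point mutation or tiny indel won't visibly shift a product, and primers that miss the lesion amplify both alleles equally. Sequence both products, then use a restriction digest or allele-specific PCR for a base change. For a difference of 10 to 30 bp, use a short amplicon and a longer run on 3% agarose. If your allele is ebony e[1], even primers across its annotated insertion can give a wild-type-sized band, though perhaps not in every stock. If your dark parents do, use a linked marker or the e[11] deletion instead.
- If the mutant parent gives nothing and the heterozygote looks wild type, the mutant allele isn't amplifying. Many classical body-colour alleles are transposon insertions too large for an ordinary PCR. Add a third primer within the insertion so each allele gives its own band.
- If the controls separate properly, revisit the cross. Two homozygous parents give uniformly heterozygous offspring, and a heterozygote crossed to wild type gives every fly a wild-type copy, so either can yield one band if the mutant allele amplifies poorly. Non-virgin mothers can also remove the class you expected. Remember that yellow and tan are X-linked, and that TM3 and TM6B usually carry ebony.
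- If either blank has the band, you have contamination. Replace the water, buffer and primer dilutions, and set up away from PCR products. A fuzzy band below about 100 bp is probably primer dimer instead, which means the PCR itself needs fixing.

Look at the flies as well. If some are visibly mutant but give the same band as their normal siblings, the cross has segregated and the problem is in the PCR. Keep the 24 preps at -20°C for retesting. Meanwhile you can score recessive homozygotes by colour in adults a few days old, and identify carriers by test crossing to the mutant stock.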